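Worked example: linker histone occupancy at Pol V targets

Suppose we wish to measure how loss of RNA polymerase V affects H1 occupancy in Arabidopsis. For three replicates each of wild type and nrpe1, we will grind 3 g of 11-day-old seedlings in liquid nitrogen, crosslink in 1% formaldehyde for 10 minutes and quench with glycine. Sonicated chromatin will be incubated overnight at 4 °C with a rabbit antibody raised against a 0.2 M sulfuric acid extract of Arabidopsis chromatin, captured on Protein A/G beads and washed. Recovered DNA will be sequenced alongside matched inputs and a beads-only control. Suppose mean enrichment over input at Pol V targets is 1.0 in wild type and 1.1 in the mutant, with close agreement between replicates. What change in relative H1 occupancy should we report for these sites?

The arithmetic gives a 10% increase, but assigning that to H1 depends on what the antibody binds. Extraction with 0.2 M sulfuric acid is a standard way to recover total histones, so the immunogen contains H2A, H2B, H3 and H4 as well as H1 and other basic proteins. With no H1-specific purification described, you should expect antibodies against several of these.

To be harmless, their contribution would have to be a small part of the recovered DNA. That is unlikely, because core histones greatly outnumber H1 and remain well attached to crosslinked chromatin. Your signal could largely reflect nucleosome occupancy. For illustration, if H1 supplied a tenth of the wild-type signal, doubling it would give 1.1, as would a roughly 11% rise in the remainder with no H1 change. Inputs, beads-only controls and close replicates cannot separate these cases.

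You should report no estimate of H1 change from these data, only a 1.1-fold change in enrichment with an antibody against acid-extracted chromatin proteins. They also cannot show that H1 is largely unaffected. Use an H1-specific antibody validated by blot and ChIP against an H1-deficient mutant, or a functional tagged H1, with parallel H3 ChIP to account for nucleosome occupancy.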